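Dear colleague,

A hasty reader, seeing more MPP8 protein on a stretch of DNA, would conclude that more of its silencing complex, HUSH, had arrived. Yet MPP8 also binds without HUSH, and its signal can rise while the complex is being lost.

Similarly, recovering Staphylococcus aureus of the expected sequence type from an inoculated mouse looks like proof of colonisation. But routine typing reads only seven genes, and bacteria already living in the mouse can match. The mechanisms differ, but in both cases a supposedly unique badge has a second wearer.

Now to your proposal.

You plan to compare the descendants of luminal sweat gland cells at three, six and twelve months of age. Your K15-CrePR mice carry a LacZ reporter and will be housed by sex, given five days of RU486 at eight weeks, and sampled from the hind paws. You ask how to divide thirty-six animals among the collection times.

Your badge is K15 activity, and its second wearer may be the myoepithelial layer. Like the resident bacteria, marked myoepithelial cells would be there from the beginning. Because they last for months, all three collections could suggest that luminal cells produce both layers.

The promoter appears to grow less selective with maturity, and shortening adult treatment is unlikely to help. Give RU486 daily on postnatal days 5–9, and reach your three ages by waiting. Not every lab finds the same, so first compare early and adult induction using your reporter. Stain for K18 and smooth muscle actin, and require almost no labelled myoepithelial cells in the early group at day 22. Then divide your mice among four collections, including that baseline, and add vehicle-treated litters at each age.

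With best wishes.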